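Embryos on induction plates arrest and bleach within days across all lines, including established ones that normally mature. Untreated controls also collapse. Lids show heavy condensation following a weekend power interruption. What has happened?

My best bet is that the chamber overheated during or after the power interruption, often because the lights come back on while the cooling doesn't. Collapse across all lines and untreated controls points to a shared environmental injury, and heavy condensation fits warm agar under lids that then cooled.

Pull the weekend's temperature log, and put an independent logger at plate level for 24 hours. These are the possibilities, in order:

- A heat spike is likeliest, as hours near or above 40°C can kill embryos. Check that the compressor and fans restarted. Normal readings now don't exclude an earlier spike.
- The controller may have reset to continuous light, full intensity or the wrong temperature. Check the clock and program, particularly if induction is normally in darkness.
- The medium may be at fault if everything shared one batch or stocks from a failed fridge. Suspect this if the same batch also failed in an unaffected chamber, and remake it with fresh stocks.

Move the cultures today to a verified chamber at their usual temperature, in darkness or dim light. Transfer anything still firm and cream or green to fresh medium with dry lids, leaving off selection for about a week. Discard plates with cloudy films or fungal growth, since condensation spreads contamination.

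Fully white, soft embryos are unlikely to recover, but give irreplaceable lines three to four weeks, because small surviving patches can regrow. Start replacements from backups or new explants now, and exclude this run from treatment comparisons.

If the logs don't settle it, put healthy material on old and fresh medium in both the suspect chamber and a good one. Within a week you should see whether damage follows the chamber or the medium. If everything grows, the damage was a one-off from that weekend. Before reloading, fit an alarm and a high-temperature cutoff for the lights.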